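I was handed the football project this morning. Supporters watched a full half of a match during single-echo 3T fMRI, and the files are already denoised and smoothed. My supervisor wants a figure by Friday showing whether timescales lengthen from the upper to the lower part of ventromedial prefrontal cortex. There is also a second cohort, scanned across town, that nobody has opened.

If I rush this, I could present the approach to the sinuses as a cortical hierarchy. Signal worsens in exactly the direction we expect timescales to grow, and after smoothing, bad signal there can look slow. I therefore can't call a long estimate conservative.

I need the files from before denoising, so that I can divide each voxel's mean by its standard deviation for temporal signal-to-noise ratio (tSNR). For duration, I'll fit a·exp(−bt) + c to lags up to 100 seconds and solve for the 0.1 crossing, ln[a/(0.1 − c)]/b. Anything that plateaus at or above 0.1 gets flagged.

The figure really depends on that unopened cohort. I'll regress duration on tSNR in each cohort separately, correlate the residual maps, and see whether both retain a gradient. If they do, I can call it reproducible, though not necessarily neural. If it vanishes, I can't separate it from signal quality.

The literature isn't unanimous, so I'll inspect our own duration-versus-tSNR scatterplot and redo it with lighter smoothing and another filter.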